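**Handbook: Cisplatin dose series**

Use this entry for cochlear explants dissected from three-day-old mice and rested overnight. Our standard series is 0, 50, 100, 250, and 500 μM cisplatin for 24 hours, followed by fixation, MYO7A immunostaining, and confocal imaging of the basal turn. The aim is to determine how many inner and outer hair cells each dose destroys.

The customary readout is the number of MYO7A-positive cells, but it mistakes faded cells for dead ones. At 500 μM, the marker almost vanishes while nearly all hair cells persist, probably because protein synthesis stalls.

1. Add phalloidin, DAPI, and anti-cleaved caspase-3 to the stain, so that identification does not depend on MYO7A.
2. Scan from bundles through supporting cell nuclei at fixed settings to keep intensities comparable. Rescan MYO7A at high gain to find faint bodies.
3. **Count every bundle or cuticular plate with an intact nucleus beneath it.** Dimness cannot decide the matter, since both preserved and doomed cells fade.
4. Log gaps as missing and caspase-positive or fragmented cells as dying. Check side views, because the dying cells may be supporting cells.
5. Give counts per 100 μm of matched regions, apart from intensity. Compare them with MYO7A counts to expose marker loss, using 100 μM to confirm that you can detect death.
6. Culture duplicates for 24 hours after washout. Staining should largely return at stable cell numbers, although longer survival remains unproven.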